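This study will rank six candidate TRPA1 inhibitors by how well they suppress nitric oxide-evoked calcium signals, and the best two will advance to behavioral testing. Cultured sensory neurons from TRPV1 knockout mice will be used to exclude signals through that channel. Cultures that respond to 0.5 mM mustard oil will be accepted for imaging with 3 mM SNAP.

Ordinarily we would calculate inhibition against vehicle, but TRPV1 deletion may leave almost no SNAP response to inhibit, even in cultures passing the mustard oil check. This is weakly established, inconsistent across laboratories and not seen with lidocaine or hemin, so a pilot will precede ranking.

It will measure responder numbers and amplitudes in untreated knockouts, sensitized knockouts (ten minutes, 100 µM forskolin, 50 µM m-3M3FBS), and wildtype cells under 1 µM BCTC, which should largely spare TRPA1 responses. Compounds will be ranked only in a preparation clearly exceeding identically treated double knockouts.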